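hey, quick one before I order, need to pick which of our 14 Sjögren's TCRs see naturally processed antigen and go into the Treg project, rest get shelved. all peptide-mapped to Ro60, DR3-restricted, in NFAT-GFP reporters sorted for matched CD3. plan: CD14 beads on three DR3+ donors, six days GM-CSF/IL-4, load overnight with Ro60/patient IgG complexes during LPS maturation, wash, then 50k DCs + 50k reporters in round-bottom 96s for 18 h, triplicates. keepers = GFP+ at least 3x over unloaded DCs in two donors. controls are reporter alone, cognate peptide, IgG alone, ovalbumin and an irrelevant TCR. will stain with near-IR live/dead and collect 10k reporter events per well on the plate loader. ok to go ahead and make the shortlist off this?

The shortlist depends on whether a TCR that sees processed Ro60 could still fail the threefold rule. LPS eventually reduces antigen uptake, but complexes supplied during maturation should enter early enough to be presented. Fc receptor stimulation could change the DCs, although NFAT reporters depend mainly on TCR engagement, and the irrelevant TCR should expose nonspecific activation. Matched CD3 and cognate peptide cover poorly functioning reporters.

The harder problem is the denominator. Ro60 is a ubiquitous self protein, so unloaded DCs are not antigen-free. They contain their own Ro60, which can reach class II compartments through autophagy, and they engulf neighbours that die during the week of culture. A sensitive TCR could therefore respond before any complexes are added. As an illustration, a reporter rising from 30% to 60% GFP-positive would be shelved, while one rising from 1% to 4% would be kept. Yet the first may be the better Treg candidate, because it detects naturally available amounts of antigen.

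The existing controls would not resolve this. Ovalbumin and IgG-only wells contain the same endogenous Ro60. Reporter-alone and irrelevant-TCR wells could reveal a raised baseline, but could not distinguish Ro60 recognition from alloreactivity or recognition of another self peptide, and the rule would reject that TCR regardless. How much endogenous presentation occurs is uncertain and probably varies by epitope, but any resulting loss would fall on the most valuable receptors.

Go ahead with the order, with one change before shortlisting: use Ro60-depleted DCs from the same donors as the baseline, made by CRISPR knockout in the monocytes, with protein loss confirmed. Keep TCRs for which either loaded or unloaded normal DCs give three times that baseline in two donors, treating any that stay high on depleted cells as unresolved. It is fairly certain that unloaded DCs are an unsafe negative here, and the original rule carries a real risk of shelving the best candidates.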